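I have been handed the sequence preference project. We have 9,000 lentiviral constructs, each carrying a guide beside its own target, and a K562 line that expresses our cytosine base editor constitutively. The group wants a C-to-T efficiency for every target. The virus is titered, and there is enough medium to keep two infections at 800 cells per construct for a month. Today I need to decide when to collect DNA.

The usual choice would be one harvest at four weeks, since edits are permanent, but that ignores which cells multiply. If active editor is a burden, cells with little activity overtake edited ones. From about three weeks, measured editing can fall and replicates can diverge. My coverage only protects against random drift. The first week isn't an automatic answer either, because editing may still be low.

So I'll plan on days 10, 14 and 17, and bracket them with days 3, 6, 21 and 27. For guides with at least 100 reads in every compared sample, I'll plot mean editing at protospacer positions 4–8 and correlate replicates and days. I'll keep consecutive days that are near the maximum and agree, dropping later ones once editing or agreement slips.

Within each infection, my estimate per guide and position is summed edited reads over summed total reads. I'll recheck agreement, merge the infections, and divide by each guide's correctly paired fraction, measured early, to allow for recombination.

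These dates rest on one cell line, and toxicity is unproven. If my late samples hold steady, they stay in.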